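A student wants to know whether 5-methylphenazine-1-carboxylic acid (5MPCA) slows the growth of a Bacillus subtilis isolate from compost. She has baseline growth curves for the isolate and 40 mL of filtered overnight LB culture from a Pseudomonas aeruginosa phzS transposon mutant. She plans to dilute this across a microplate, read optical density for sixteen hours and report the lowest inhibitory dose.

Her only evidence that the filtrate contains 5MPCA is the mutant's genotype.

Question 1. Why is that insufficient?

Answer. Blocking conversion to pyocyanin need not make the intermediate accumulate. Such filtrates can lack substantial 5MPCA, so normal growth could be a false negative, and inhibition could reflect other secretions. Laboratories report mixed outcomes, so she should look for m/z 239.0815 by positive-mode LC-MS.

Question 2. What should she prepare instead?

Answer. She needs Escherichia coli K-12 with a plasmid constitutively expressing phzA-G, phzM and a mostly intact phzS, frameshifted at nucleotide 998. She should shake it overnight in LB at 30 °C, keeping selection for yield if her Bacillus tolerates the drug. She then spins, filters and verifies that batch too.

Question 3. How should she expose the isolate?

Answer. After titrating dithiothreitol alone, she should add 5 mM just before use to strengthen activity. Well-aerated twofold dilutions should begin at full strength, beside identically treated empty-vector, precursor-only and intact-pathway filtrates. Any specific effect belongs jointly to 5MPCA and its pyorubin derivatives.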